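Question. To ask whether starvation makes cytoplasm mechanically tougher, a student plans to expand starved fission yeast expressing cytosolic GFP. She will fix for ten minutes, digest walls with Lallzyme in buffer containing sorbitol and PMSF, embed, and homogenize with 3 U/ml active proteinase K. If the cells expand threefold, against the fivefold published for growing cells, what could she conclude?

Model answer. Her procedure pairs a minimal digestion with an earlier, impure enzyme whose side activity is inhibited. A gentle treatment may suffice only because such an activity has already begun the work. Without it, even ordinary material looks resistant.

Lallzyme contains a weak protease that appears to supply part of the homogenization when proteinase K is this low. With PMSF present, even unstarved cells expand poorly or unevenly. She could therefore conclude nothing about starvation, and risks reporting her buffer's effect as biology.

She should process starved and growing cells together without PMSF, confirm fivefold expansion of cells and nuclei in the growing control, and look for hourglass shapes, which indicate leftover wall. GFP is better preserved by withholding detergent until the wall has been digested and polymerizing the gel with 0.05% fresh glutathione.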